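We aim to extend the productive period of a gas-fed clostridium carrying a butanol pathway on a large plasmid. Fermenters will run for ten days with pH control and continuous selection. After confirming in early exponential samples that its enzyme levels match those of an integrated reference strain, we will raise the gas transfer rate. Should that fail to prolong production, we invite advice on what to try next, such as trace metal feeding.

The proposal verifies one requirement at the outset and treats it as settled thereafter. Troubleshooting on that basis tends to go astray, because an item that has been crossed off is seldom revisited, even if it fails later.

The item here is enzyme supply. It is checked while the cells are young, but the problem to be solved lies near the end of the run. If supply has shrunk by then, the authors will be overrating the cells, and could work through gas rates and supplements without addressing the shortage.

An early match with an integrated strain need not survive into stationary phase. Plasmid-borne pathway abundance can decrease with the antibiotic still present. This is not widely documented and has no established mechanism, but it should be checked before the medium is changed.

I recommend locating each strain's plateau in a pilot, then harvesting triplicate cultures as growth stops, with gas available and before density falls. Divide these abundances by the early ones. A value clearly under one would indicate fading and justify testing for plasmid loss or deletions. If the budget covers only one enzyme measurement, move it to early stationary phase.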